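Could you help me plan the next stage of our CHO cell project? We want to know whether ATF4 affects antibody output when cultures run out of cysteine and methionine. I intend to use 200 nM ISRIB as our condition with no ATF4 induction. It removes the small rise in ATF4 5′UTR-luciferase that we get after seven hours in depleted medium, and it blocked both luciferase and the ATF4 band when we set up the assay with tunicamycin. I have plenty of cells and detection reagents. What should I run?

First establish how much ATF4 remains in the depleted cultures. Under cysteine/methionine starvation, ISRIB can silence reporter induction while only partly reducing the endogenous protein, despite good agreement under tunicamycin. You could then dismiss a role for ATF4 while it was still present. This behavior is known from HEK293T cells at one dose, and sampling times may have contributed, so check it directly in CHO cells.

1. Prepare complete medium, depleted medium and complete medium with tunicamycin, each with vehicle or ISRIB, in independent replicates.
2. Take luciferase readings and blot lysates together at seven hours. Keep the ATF4 bands within the linear detection range and correct for loading.
3. Look at reporter fold induction before converting to percentages. Your rise is small, so its disappearance is weak evidence of a complete block.
4. For each stress and each readout, calculate (S − I)/(S − U). Here S is stress with vehicle, I is stress with ISRIB, and U is complete medium with vehicle. Treat the result as unreliable if S − U is close to replicate variation.
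5. Present the two fractions separately, and use the blot to describe ATF4 protein. This matters most, because a band between the fed and depleted levels means you have a partial reduction, whatever the luminometer says.
6. Judge drug activity from the tunicamycin pair. If that response is blocked, your stock works. Expect eIF2α phosphorylation to persist, since ISRIB acts downstream of it.
7. If ATF4 remains, titrate ISRIB to see whether inhibition plateaus, and measure ATF4 mRNA and protein decay. Run a luciferase lacking the upstream open reading frames to see whether depletion limits synthesis generally. The cause of the mismatch is still open.

Then measure antibody output. If suppression proves partial, an unchanged yield with ISRIB cannot rule out ATF4, and you will need to remove it genetically to answer your question.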